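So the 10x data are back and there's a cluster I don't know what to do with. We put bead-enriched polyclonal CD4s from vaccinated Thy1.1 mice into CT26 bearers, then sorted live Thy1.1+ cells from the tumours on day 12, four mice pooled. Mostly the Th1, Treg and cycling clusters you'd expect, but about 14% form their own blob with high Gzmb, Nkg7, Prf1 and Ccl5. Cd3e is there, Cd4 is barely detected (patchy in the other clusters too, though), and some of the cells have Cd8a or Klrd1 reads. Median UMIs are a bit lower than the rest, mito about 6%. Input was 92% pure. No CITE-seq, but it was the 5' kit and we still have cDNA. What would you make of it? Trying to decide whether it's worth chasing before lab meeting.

My bet is donor CD8 cells, expanded from your 8% impurity. Cytotoxic CD4s are possible, but Cd4 dropout wouldn't explain Cd8a reads. Low UMIs argue against doublets, and 6% mito is fine.

- Before lab meeting, subcluster and compare pooled Cd8b1, Cd4, Zbtb7b and Cd40lg counts with your Th1 cluster. Widespread Cd8b1 would largely settle it.
- Check Ncr1, Tyrobp and Trdc for NK or gamma-delta cells, since Klrd1 also fits CD8s.
- If it's still ambiguous, make V(D)J libraries from your cDNA. Clonotypes shared with convincing CD4 cells would make it worth chasing.

I'd present it as probable CD8 carryover. Next time, sort the input to over 99% and stain individual tumours for Thy1.1, TCRβ, CD4, CD8β and granzyme B. Keep gating on Thy1.1 first and look for TCRβ+ donors lacking both coreceptors, since transferred helpers can yield granzyme-rich CD4-negative cells, though that's uncertain for polyclonal donors.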